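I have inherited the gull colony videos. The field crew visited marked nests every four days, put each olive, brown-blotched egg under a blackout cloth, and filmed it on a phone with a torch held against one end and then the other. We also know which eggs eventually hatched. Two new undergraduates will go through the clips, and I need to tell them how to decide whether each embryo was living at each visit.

What can a beginner actually see through that shell? My instinct is to ask for veins or a blood ring, but pigment and phone video can conceal both. Requiring veins would turn healthy embryos into recorded deaths.

The rim of the air cell should show up better, and it loses definition when the contents decay. So I will have them pause on the best-focused blunt-end frame. A crisp, smooth rim means alive, a smeared one means not alive, and bad footage means unreadable. If they hesitate, an evenly dark, clearly edged shadow from the pointed end favors life. Mere size does not, since rotten yolk looks large too.

I need clips of eggs that hatched, both as age-matched examples and to learn when the rim sharpens. Blur before then tells me nothing. Infertile eggs also look blurred, so I will check earlier visits for a growing shadow.

I am borrowing this cue from limited work on ibis. Both students should first score fresh clips of known status blind, so I can check their agreement and their errors on living and dead eggs separately.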